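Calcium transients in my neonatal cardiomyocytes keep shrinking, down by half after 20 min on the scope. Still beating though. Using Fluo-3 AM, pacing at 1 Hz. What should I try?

My best bet is dye loss, since Fluo-3 leaks out of cells, especially at 37 °C. Try 1 to 2.5 mM probenecid during loading and recording, checking that beating is unaffected. Bleaching comes next, so cut the excitation and record 10 second bursts, shuttered between them.

To separate these, image a fresh dish briefly at 0 and 20 minutes, pacing in darkness between. Preserved transients implicate the light, while falling resting fluorescence suggests leakage. Compare background-subtracted ΔF/F0 too, as it should largely survive either.

If ΔF/F0 falls and contractions weaken, suspect rundown. Perfuse fresh, warm Tyrode's and pace with biphasic pulses about 20% above threshold. If the baseline rises and looks punctate, the dye is entering organelles, so load at room temperature. Should fading persist, Cal-520 AM is better retained.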